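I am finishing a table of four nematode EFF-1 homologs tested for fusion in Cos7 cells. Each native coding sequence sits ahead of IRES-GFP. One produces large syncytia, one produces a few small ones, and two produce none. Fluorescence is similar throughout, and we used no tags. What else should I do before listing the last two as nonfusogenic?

Both negatives share their transcript with IRES-GFP. That arrangement can hide weak fusion even though the protein is unchanged, and GFP is translated independently, so its brightness cannot show that enough fusogen was made. How often this affects your protein family is unknown, so test it directly. Remove the cassette from all four plasmids, leave the proteins untagged, and transfect old and new versions together with empty vector and a known fusogen in separate wells. Score stained syncytia at matched times, and fill in your table from the versions expressed alone.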